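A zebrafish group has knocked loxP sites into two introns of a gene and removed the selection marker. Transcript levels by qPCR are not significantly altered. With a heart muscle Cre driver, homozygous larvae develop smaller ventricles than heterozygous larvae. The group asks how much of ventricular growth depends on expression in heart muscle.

Let A be the size deficit caused by carrying two engineered copies everywhere, and D the further deficit caused by deletion. Driver effects cancel, leaving an observed difference of A + D. Because intronic insertions can nearly eliminate protein while sparing a qPCR amplicon, A could be the whole difference.

To obtain A, subtract mean fl/fl size from mean fl/+ size in stage-matched siblings lacking Cre, and stain them to see whether protein survives. Subtract A from the original difference to obtain D. Only D supports a requirement in the recombined lineage.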